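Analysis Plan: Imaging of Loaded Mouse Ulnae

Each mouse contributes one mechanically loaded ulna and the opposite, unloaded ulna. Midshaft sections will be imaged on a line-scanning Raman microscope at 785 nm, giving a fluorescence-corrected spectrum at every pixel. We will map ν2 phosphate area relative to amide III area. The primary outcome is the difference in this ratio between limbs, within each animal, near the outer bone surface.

Phosphate will be quantified by curve fitting, because an organic shoulder at 380–410 cm⁻¹ inflates direct integrals. No baseline point will lie there, since that would remove mineral signal.

The 375–500 cm⁻¹ model will contain five non-negative Gaussians: one for matrix, restricted to 388–397 cm⁻¹, and four width-limited phosphate terms initialised at 420, 430, 450 and 460 cm⁻¹. Shapes obtained from the mean spectrum will constrain the pixel fits. Maps will use the summed phosphate areas and omit the matrix term. We will inspect residuals around the shoulder to check performance on this instrument.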